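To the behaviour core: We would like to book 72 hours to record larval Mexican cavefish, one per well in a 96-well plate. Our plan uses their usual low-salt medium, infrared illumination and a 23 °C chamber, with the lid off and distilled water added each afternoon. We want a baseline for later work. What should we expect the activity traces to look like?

Reply: We can't predict the fish's own pattern, but part of the trace may come from your maintenance schedule. An exposed well becomes steadily saltier as it dries, and is diluted all at once when water goes in. Starting with little salt doesn't alter the proportions, so losing a tenth of the volume still raises concentration by about 11%.

We would therefore look for a disturbance each afternoon, and possibly for activity that weakens over the days. You could mistake the first for a natural peak, and adopt the second as too low a baseline. The weakening is only a suspicion drawn from zebrafish, where refilled plates reportedly give less durable behaviour and salt swings are the suggested cause.

For zebrafish aged 4 to 7 days, we recommend sealing, which causes no evident harm despite concerns about oxygen. Cavefish may have different needs, so please book a monitored pilot first, with siblings split between sealed and refilled plates. Fill the sealed plate's roughly 650 µL wells to the rim, dry the rims and apply optical qPCR film. Set thresholds with it in place, and discard data from wells with bubbles or leaks. Use sealing for your baseline if those larvae stay healthy and at least as active through the final day.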